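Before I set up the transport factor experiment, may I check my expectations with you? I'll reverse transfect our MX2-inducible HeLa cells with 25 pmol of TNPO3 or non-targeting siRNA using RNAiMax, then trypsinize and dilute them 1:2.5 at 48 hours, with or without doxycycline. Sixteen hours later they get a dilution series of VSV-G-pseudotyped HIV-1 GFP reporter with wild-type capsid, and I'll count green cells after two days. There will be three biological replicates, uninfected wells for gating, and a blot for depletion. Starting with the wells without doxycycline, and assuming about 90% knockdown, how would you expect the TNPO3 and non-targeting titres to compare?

Your baseline cells are themselves transfected, so I wonder whether lipid or siRNA could shift their susceptibility. But both arms get the same amounts, and infection comes 64 hours later, after replating, when acute stress should have largely faded. Any remaining effect should be shared, and without doxycycline there should be little MX2 to influence. That won't change the comparison.

Wild-type capsid depends on TNPO3, largely because TNPO3 keeps CPSF6 nuclear, and VSV-G entry doesn't bypass that. With 90% knockdown, I'd expect a clearly lower titre than with non-targeting siRNA, roughly three- to tenfold. Calculate it from dilutions in the linear range, below about 30% green cells.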